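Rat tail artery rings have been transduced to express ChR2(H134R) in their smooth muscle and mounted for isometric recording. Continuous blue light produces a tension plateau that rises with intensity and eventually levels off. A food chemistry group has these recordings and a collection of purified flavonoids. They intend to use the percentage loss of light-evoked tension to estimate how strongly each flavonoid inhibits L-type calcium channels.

Begin with the sources of calcium. At intensity I, depolarization drives an influx L(I) through L-type channels. ChR2 apparently adds its own influx, C(I), although the evidence for this is pharmacological. Tension is a saturating function f of their sum, so a drug blocking a fraction b of the channels leaves

T = f[(1 − b)L(I) + C(I)].

Setting b = 1 gives the largest inhibition any pure L-type blocker can show:

B(I) = 1 − f[C(I)]/f[L(I) + C(I)].

In dim light, C produces negligible tension and B approaches one. In bright light, C alone nearly saturates f and B approaches zero. Choosing the strongest contraction therefore conceals even perfect block.

Both terms of the ratio are measurable. Collect seven-minute plateaus from 0.01 to 7 mW/mm², first without and then with 1 µM nifedipine, which should nearly abolish KCl contraction. Fit sigmoids, compute B, and test flavonoids on fresh rings below the highest intensity giving B ≥ 0.95.

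This model omits proton conduction, so exclude alkalinization before exceeding 0.1 mW/mm². It also omits other drug targets, so confirm hits electrophysiologically.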